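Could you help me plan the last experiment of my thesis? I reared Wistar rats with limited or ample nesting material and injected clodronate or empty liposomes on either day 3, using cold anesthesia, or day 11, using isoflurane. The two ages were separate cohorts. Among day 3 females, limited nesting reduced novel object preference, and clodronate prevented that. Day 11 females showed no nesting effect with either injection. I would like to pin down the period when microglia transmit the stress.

Look first at your two vehicle cohorts. Both were stressed and kept their microglia, yet only one showed a deficit. Test that difference directly. Empty liposomes can change newborn microglia, so your early injection may have helped produce the impairment that clodronate prevented. This is unproven, and cohort or anesthetic could also explain it.

Spend your animals mainly on adding saline and uninjected groups under both nesting conditions, alongside both liposome groups. Run the ages concurrently, with one anesthetic if feasible.

For each treatment, age and sex, subtract ample nesting scores from limited nesting scores, then compare those differences using interaction contrasts with confidence intervals. If all three controls share a deficit that clodronate shrinks, your interpretation gains support. If only empty liposomes reveal it, suspect the vehicle. If saline reveals it too, but uninjected rats are spared, suspect the procedure.

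At each age, compare the percentage of unbranched microglia a day after saline or empty liposomes. Also track repopulation and clodronate's effect on unstressed rats. Hold off on claiming a sensitive period until the stress effect replicates.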